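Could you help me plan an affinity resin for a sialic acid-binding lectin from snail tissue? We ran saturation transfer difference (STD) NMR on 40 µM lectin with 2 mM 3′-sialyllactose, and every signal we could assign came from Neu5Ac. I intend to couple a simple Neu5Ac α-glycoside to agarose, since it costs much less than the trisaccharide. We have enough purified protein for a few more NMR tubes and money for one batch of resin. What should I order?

STD reports on nonexchangeable protons lying within about 5 Å of protein protons, so it can miss a sugar your resin needs. Hydroxyl hydrogen bonds are not directly seen in D2O, and galactose can bind through O4 and C6, where the nearby protons overlap with others. Even H3, at the linkage, can stay silent while galactose provides roughly a third of the interface. Your cheaper resin might then let the lectin run straight through.

Settle the ligand before ordering.

1. Recalculate each resolved signal as STD = (Ioff − Ion)/Ioff, using the off-resonance and on-resonance intensities. Mark overlapped protons as undetermined.
2. Compare 3′-sialyllactose, 6′-sialyllactose and 2-O-methyl-α-Neu5Ac. This is the decisive step. Keep all three at 40 µM lectin and 2 mM ligand, with 2 s saturation at 288 K.
3. To save protein, you can mix the isomers and distinguish them by their Neu5Ac equatorial H3 shifts. The parent then serves as an internal positive control. Rerun a silent isomer alone, because competition could conceal it.
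4. Choose from the whole pattern. If all three bind, Neu5Ac suffices and the cheap resin is reasonable, although its affinity may differ. If only the parent binds, keep the α2,3-linked galactose. If only the glycoside fails, keep galactose, which probably makes contacts in either linkage. If only the isomer fails, suspect a steric clash, and keep the simple glycoside as a candidate.
5. Confirm your choice by competition or an affinity measurement, then try a small amount of resin before committing the rest.

Treat a blank spectrum as no detectable binding at 2 mM. A tight, slowly released ligand can also look blank and needs another assay. There is little evidence on how often silent neighbours prove essential, so let these tubes decide for your lectin.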